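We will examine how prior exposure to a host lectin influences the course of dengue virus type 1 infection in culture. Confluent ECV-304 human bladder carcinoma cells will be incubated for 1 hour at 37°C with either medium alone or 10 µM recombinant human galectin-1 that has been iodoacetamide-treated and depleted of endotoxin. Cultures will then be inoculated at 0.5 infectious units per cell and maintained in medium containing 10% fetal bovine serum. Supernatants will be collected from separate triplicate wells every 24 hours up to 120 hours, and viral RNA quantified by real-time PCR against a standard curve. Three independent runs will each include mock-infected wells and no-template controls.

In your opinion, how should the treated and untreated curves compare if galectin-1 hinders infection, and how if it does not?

The comparison depends on when you look, because at 0.5 infectious units per cell only about 40% of cells, at most, are infected initially. Later samples reflect spread as well as entry, so a single pretreatment could delay infection without lowering its eventual ceiling. That could hide an effect in a lone 120-hour sample, but daily sampling should reveal it.

Leftover inoculum also contributes RNA and could obscure a difference at 24 hours. Equal washing and a post-wash baseline will deal with this, and progeny virus should soon outweigh it. Galectin-1 could also lower yield by harming or detaching cells, although a severalfold drop would require substantial damage, which is unlikely after brief exposure of a confluent monolayer. The iodoacetamide treatment protects the lectin against oxidative inactivation and is no concern once excess reagent is removed.

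If galectin-1 hinders infection, I would expect the treated curve to lie below the untreated one during the rise, probably most clearly at 48 to 96 hours, with a later or lower peak. Convergence by 120 hours would still be compatible with inhibition. If it has no effect, the curves should rise and level off together, while a consistently higher treated curve would suggest enhancement. Mock wells and no-template controls should remain negative either way.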